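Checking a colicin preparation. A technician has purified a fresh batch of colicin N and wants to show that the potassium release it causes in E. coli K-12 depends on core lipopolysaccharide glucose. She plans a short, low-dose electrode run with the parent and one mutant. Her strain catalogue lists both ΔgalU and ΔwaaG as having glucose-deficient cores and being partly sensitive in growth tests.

These strains are not equivalent. WaaG attaches the glucose, whereas GalU supplies its precursor, and a leaky supply block probably leaves enough receptor. At low doses, ΔgalU releases potassium almost like wild type, while ΔwaaG does not respond. She should use ΔwaaG and add ΔwaaF, an earlier transferase deletion and the safest negative control. Because growth tests can overstate or understate an efflux defect, she must confirm that each control matches its untreated trace at her own dose and duration, in at least three independent runs.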